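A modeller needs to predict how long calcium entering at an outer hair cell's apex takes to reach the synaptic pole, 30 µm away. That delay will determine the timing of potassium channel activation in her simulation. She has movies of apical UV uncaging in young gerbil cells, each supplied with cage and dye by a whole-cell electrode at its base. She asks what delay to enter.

A delay taken from these movies could be severalfold too long, making the simulated channels open late. Delay is length divided by speed, so any fractional slowing inflates it correspondingly. Measured speed depends on calcium escaping capture along the way. Because the electrode keeps delivering fresh cage, itself a chelator, it probably drains the approaching signal, however well its concentration is known. Therefore, load cage and indicator as AM esters and flash the apex of intact, unpatched cells. Obtain v from the slope of distance against half-rise time, then enter 30 µm/v.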